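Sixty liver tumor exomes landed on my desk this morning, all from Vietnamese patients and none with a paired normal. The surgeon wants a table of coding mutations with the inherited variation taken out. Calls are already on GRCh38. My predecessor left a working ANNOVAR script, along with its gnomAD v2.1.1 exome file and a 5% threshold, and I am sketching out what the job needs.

The usual move would be to reuse the script, reasoning that any big database gets common frequencies right. But that reasoning covers only sampling error. A very common allele may have no record in this file, and I would hand it over as a frequent liver cancer mutation.

So fresh annotation comes first. After normalizing, I'll add the closest ancestry frequencies from current gnomAD exomes and genomes, ExAC, 1000 Genomes and whatever Vietnamese panel I can obtain. I won't fill gaps with zeros. One value above 5% is enough to drop a call.

My rough expectation is a quarter more removals from the newer exomes, but that rests on little evidence and may not transfer. I'll annotate the same calls both ways, divide the increase in removals by the old count, and sort the gains by variant type and by missing versus low old frequency.

Before delivery, I'll inspect database quality flags on removals, seek a second local source for recurrent survivors, and mark variants whose carriers mostly show 40–60% allele fractions. The table will say that somatic status is unconfirmed.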